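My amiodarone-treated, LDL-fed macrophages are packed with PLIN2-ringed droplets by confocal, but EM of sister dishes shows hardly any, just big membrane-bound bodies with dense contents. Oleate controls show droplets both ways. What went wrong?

Your EM is probably right, and the confocal "droplets" are mostly lipid-laden lysosomes, which a PLIN2 ring doesn't rule out. Amiodarone accumulates in lysosomes and impairs lipid breakdown, producing dense, often lamellar bodies whose retained LDL lipid takes up neutral lipid dyes. True droplets have no surrounding bilayer, and your oleate controls show that the EM processing preserves them.

That leaves the rings to explain, and I'd check these in order:

1. Real PLIN2 may lie on or beside lysosomes. It can convincingly ring endolysosomal lipid in macrophages fed LDL carrying cholesteryl hemisuccinate, but that may not hold for amiodarone or your cells, so check with the co-stain below. Small neighbouring droplets can also blur into rings, or engulfed droplets may be awaiting degradation. Take thin, deconvolved z-stacks and look for uneven or broken rims, though a smooth rim doesn't prove a droplet.
2. The signal may be nonspecific antibody binding, autofluorescence or bleed-through from heavily loaded lysosomes. Run unstained, no-primary and single-stain controls on amiodarone-treated cells, scanning sequentially. Confirm with a second PLIN2 antibody or knockdown, since oleate controls can't reveal this artefact.
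3. The sister dishes may have differed. Treat and fix them together, and survey whole cell profiles by EM.

The quickest test is to co-stain PLIN2, LAMP1 and neutral lipid, using saponin. A LAMP1 rim around the lipid in a single confocal slice identifies a lysosome, even if PLIN2 rings it too. Set the threshold so oleate droplets stay negative. Alongside it, load cells with ACAT and DGAT inhibitors present, which should suppress true droplets while sparing lysosomal deposits.

If it's still ambiguous, use correlative light and electron microscopy on gridded dishes. Until then, don't score these rings as cytosolic droplets.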